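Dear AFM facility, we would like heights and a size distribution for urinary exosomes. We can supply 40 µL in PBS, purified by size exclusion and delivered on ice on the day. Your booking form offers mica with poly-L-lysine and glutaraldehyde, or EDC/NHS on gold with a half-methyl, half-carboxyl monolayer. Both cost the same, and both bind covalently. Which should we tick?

Thank you for asking, because with a deformable specimen the mount becomes part of the measurement. Adhesion can spread it out, and only those specimens that attach and survive enter the histogram. How mild the chemistry sounds is a poor guide to either effect.

Many people expect the polycation to spread exosomes more. On the limited evidence available, it is this gold surface that does so, probably because hydrophobic patches and direct amide bonds tug on the membrane. Your distribution would shift downward, and you might conclude that the urine lacked large exosomes.

Please tick mica, which captures more vesicles and keeps them taller. The gold gives volume-equivalent diameters about half as large, possibly through rupture or selective capture, and we could not calculate our way back afterwards. We will coat with 0.01% poly-L-lysine and then 0.2% glutaraldehyde, and bind 15 µL of your sample, allowing 30 minutes and a PBS rinse for each stage. Save the remainder for electron microscopy, so that we can confirm the sizes independently.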